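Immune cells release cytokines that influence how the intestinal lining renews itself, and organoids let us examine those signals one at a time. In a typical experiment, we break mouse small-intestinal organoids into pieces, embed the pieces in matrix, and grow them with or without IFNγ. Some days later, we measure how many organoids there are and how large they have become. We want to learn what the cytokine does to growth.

Most people would mix IFNγ into the first feed and leave it there. But those pieces have just been torn apart, and in that state even 0.25 ng/mL reduces the number that establish. You would mistake this for growth inhibition, and a vehicle control cannot subtract an interaction between injury and cytokine.

Instead, start every well in cytokine-free medium and wait at least 90 minutes, equally for all. A full day is convenient. Count the organoids, add 0.25 ng/mL IFNγ or vehicle, and renew it two days later. Withdraw it after four days, a working limit chosen because five can deplete stem cells. Measure number and area on day 6, passage equally on day 7, and divide treated counts by vehicle counts three days afterward.

The evidence for this timing is narrow, so pilot immediate and delayed dosing side by side, each with vehicle, scoring viable organoids per fragment seeded. Loss with immediate dosing alone implicates injury. Loss with both calls for longer recovery or a smaller dose.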